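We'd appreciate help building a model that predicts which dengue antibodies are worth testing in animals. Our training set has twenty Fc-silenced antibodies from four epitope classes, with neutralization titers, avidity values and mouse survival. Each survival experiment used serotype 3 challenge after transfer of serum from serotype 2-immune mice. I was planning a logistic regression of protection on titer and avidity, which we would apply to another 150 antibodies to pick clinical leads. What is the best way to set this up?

The most important job is to fix your outcome labels. At present, "protected" means protected against mouse antibodies. Therapy appears to rely partly on beating the enhancing antibodies to their binding sites or displacing them, and human serum contains a different mix. Some of your negatives could become positives with it, and a regression would carry those rejections into the next 150. Your predictors also need attention, since titer and avidity tend to follow protection within an epitope class but not between classes.

1. Find at least two convalescent donors who had primary dengue of a serotype other than 3, and keep their samples and data distinct.
2. Determine the peak enhancing dilution of each sample using K562 cells, which express FcγRIIA.
3. Combine virus and diluted serum for 30–45 minutes, then allow a comparable incubation with each training antibody, serially halved from 2,000 ng/mL. Add cells and count the infected fraction by flow cytometry two days later.
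4. Make your main predictor R = (percent infected with serum plus antibody) / (percent infected with serum alone), taken at 1,000 ng/mL.
5. Work out each donor's serum dose in a mouse pilot. Your present volume won't necessarily apply.
6. Generate new labels for all twenty, transferring serum a day ahead of sublethal challenge and treating a day afterward. Each donor needs a nonbinding Fc-silenced group that reaches humane endpoints and a known-protector group that survives. Mice given nonimmune human serum should also survive.
7. Relate survival to R from the same donor. Start with R below about 0.5 as the predicted-protection rule. Support for that value is slight, so refit it as needed and check it by holding out each epitope class in turn.
8. Measure R for the remaining antibodies to set their testing order. Reserve final rejection for failure in human-serum animals, and use the old labels as a secondary ranking.

Report this as a predictor of passive-transfer protection. Human serum could just set a lower bar, and neither version has been checked against how patients fare.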